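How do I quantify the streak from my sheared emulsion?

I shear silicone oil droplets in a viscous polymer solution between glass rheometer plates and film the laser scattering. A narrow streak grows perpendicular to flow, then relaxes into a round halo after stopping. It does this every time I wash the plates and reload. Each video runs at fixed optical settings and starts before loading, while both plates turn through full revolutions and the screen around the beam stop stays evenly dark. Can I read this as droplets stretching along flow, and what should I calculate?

Yes, that reading is reasonable. Such streaks are misleading when they come from the glass or optics, in which case they also appear without a sample, sometimes only at certain plate angles. Your videos already show the empty plates at every angle, at the same settings, with no streak. Yours also survives washing and reloading and follows the deformation. Go ahead with the ordinary analysis and keep the streak in it.

1. Locate the beam center and define the flow direction as 0°. Exclude the beam stop, and use frames in which the region of interest is not saturated.
2. Convert each pixel's distance r from the center into a scattering angle, θ = arctan(r/L), where L is the sample-to-screen distance. Then calculate q = (4π/λ)sin(θ/2), with λ the laser wavelength.
3. Choose a q band that clears the beam stop and shows the streak well. Use that band for every frame you compare.
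4. Average the intensity in equal azimuthal bins within the band. Make the bins narrow enough that several span the streak.
5. Fit both peaks above a baseline, and record their centers and full widths at half maximum. The centers should lie about 180° apart. Elongated objects scatter most widely across their short dimension, so peaks at 90° and 270° indicate long axes along flow, as projected onto the plate plane.
6. Plot peak height and width against shear rate, and against time after stopping. Use your separate loadings to estimate the uncertainty.

In the caption, give the q band and flow direction, and mention that the frames before loading were clear throughout rotation. Describe the result as elongation and orientation of micron-scale droplets. Peak width depends on both their shape and their spread of orientations, so it is not directly an aspect ratio. Any claim that the polymer chains themselves align would need separate evidence.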